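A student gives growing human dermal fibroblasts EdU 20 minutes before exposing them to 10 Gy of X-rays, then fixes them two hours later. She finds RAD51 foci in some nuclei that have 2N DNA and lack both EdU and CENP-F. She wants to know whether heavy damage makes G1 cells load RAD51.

Most people would first tighten the G1 gate and count more nuclei.

**1. Why would that leave her question open?**

The nuclei may already be correctly classified. Some cells irradiated in G2 or mitosis can divide before fixation, even after 10 Gy. Their damaged daughters really are in G1, and they lack EdU because replication ended before labeling began.

**2. Which experiment should she add?**

She should block division with 50 ng/mL nocodazole from one hour before exposure until fixation, including in any fresh medium. She needs drug and vehicle cultures, each irradiated or sham-treated. Excluding EdU-positive, mitotic and 4N cells, she should count about 200 G1 nuclei per condition in three independent experiments. For each treatment, the induced response is the irradiated positive fraction minus its sham fraction.

**3. How should she interpret it?**

Loss of the response points to inherited damage, provided S/G2 cells still form foci in nocodazole. Partial loss suggests mixed origins. Persistence supports loading within G1, although it does not demonstrate completed recombination.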